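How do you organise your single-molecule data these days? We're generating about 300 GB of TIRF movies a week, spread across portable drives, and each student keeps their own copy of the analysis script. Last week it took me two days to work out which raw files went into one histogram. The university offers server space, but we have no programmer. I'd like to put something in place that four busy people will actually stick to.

I'd take the server space and make it the only official home for raw data. Ask for about 20 TB a year, confirm it's backed up, and have IT arrange nightly copying from the microscope.

Give each session a folder named by date, initials and number, make raw files read-only, and add one row to a shared spreadsheet describing the experiment.

Merge the scripts into one GitHub repository, using GitHub Desktop, with personal settings in separate files. Have the script save its input filenames, settings and version beside every plot, which solves your histogram problem without anyone remembering anything.

Start with new data, and organise old files only as papers need them. To make it stick, require session IDs on every lab meeting plot.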